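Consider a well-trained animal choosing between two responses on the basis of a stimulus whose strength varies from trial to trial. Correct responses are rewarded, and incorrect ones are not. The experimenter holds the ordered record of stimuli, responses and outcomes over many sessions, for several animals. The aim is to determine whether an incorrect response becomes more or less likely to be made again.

Suppose the animal alternates between engagement, with error rate e, and persistent episodes of favouring one side regardless of the stimulus, with error rate 1/2. If those episodes occupy a fraction d of trials, their share of errors is

q = (d/2) / [d/2 + (1 − d)e].

Let r_E and r_D be the probabilities of repeating after an error in the engaged and disengaged states. Pooling measures approximately

r = (1 − q)r_E + q·r_D.

For illustration, set d = 0.2 and e = 0.125, giving q = 0.5. With r_E = 0.4 and r_D = 0.9, we get r = 0.65. An animal that switches when engaged appears to repeat.

Two signatures follow. An error several trials ago still signals the same long episode, so positive error weights barely decay with lag. Also, each further consecutive error multiplies the odds of disengagement by roughly 1/(2e), so repetition rises along error runs.

The state is unobserved, persistent and free to change mid-session, which defeats trimming and suggests a hidden Markov model. The primary analysis follows.

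1. Give each state a logistic choice rule with stimulus and bias inputs. Fit each animal from multiple initialisations, comparing one to four states on held-out sessions. Pooling is adequate if one state does equally well and both signatures are absent.

2. Identify engaged states by steep psychometric curves and rare easy errors. Assign trials at posterior 0.8, checking other thresholds.

3. From each intact session, define win_k and err_k as the choice k trials back (right +1, left −1) when rewarded or wrong respectively, and zero otherwise.

4. Fit logit P(right) = session bias + stimulus terms + Σ(a_k·win_k + b_k·err_k), over seven lags, to engaged, disengaged and all trials. Negative b_k means switching. Report error counts and intervals across animals.

5. Recheck both signatures in engaged trials. Since the labels depend on the choices, compare against the whole procedure run on simulated state-switching animals without history effects.

The algebra shows that reversal is possible. How often it happens is poorly established, so engaged switching remains a hypothesis to test.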